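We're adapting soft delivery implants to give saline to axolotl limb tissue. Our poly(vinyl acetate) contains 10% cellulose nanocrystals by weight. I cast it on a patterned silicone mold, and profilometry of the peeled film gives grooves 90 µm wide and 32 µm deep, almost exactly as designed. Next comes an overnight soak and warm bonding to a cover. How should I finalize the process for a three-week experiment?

Press your next dried film while it is still on the mold, between PTFE sheets, at 90 °C for one hour. Demold it cold. However accurate they look, unpressed grooves may retain just 25–50% of their depth after soaking and bonding.

Reduce the width to roughly 50 µm too, as wet channels near 100 µm can collapse in tissue even after pressing.

This guidance comes from a 15% composite with little animal testing, and yours may be softer. Compare pressed and unpressed cross-sections after bonding, then confirm sustained flow in pilot implants.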